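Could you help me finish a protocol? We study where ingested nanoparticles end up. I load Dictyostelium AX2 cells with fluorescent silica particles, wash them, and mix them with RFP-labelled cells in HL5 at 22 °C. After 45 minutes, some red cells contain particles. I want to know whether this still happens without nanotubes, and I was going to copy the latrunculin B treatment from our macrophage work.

Use 50 µM cytochalasin D throughout those 45 minutes. In Dictyostelium, 10 µM latrunculin B boosts nanotube numbers around 25-fold, possibly through microtubule support, so continued transfer could wrongly persuade you that tubes are unnecessary. Latrunculin A also permits tubes.

As the evidence is sparse, first image four live, DMSO-matched dishes: vehicle, each drug at these doses, and both. Cytochalasin should leave essentially no tubes, even with latrunculin B present. Then subtract its transfer value from the vehicle value. Cytochalasin can also block uptake of released particles, so attribute transfer to tubes only after seeing particles cross them.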